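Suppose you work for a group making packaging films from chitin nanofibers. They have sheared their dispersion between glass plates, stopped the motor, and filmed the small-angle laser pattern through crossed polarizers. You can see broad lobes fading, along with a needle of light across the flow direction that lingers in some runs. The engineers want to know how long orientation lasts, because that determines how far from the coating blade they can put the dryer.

You may want to time that needle's decay and multiply by the line speed. But ask what else stopped when the motor did. The plate stopped, leaving one patch of glass in the beam. Glass and optics can make such needles, even through crossed polarizers. You could place the dryer according to the lifetime of a smudge.

So take the sample out and record images at the same beam position, polarizer setting, exposure, and gain. Now turn the lower plate and record again, at several angles, and preferably do likewise with the upper plate. Remember the turning above everything else, because your first blank might land on a clear patch. And if the needle appears only after large strains? That proves little, since strain also changes plate excursion and sample birefringence.

If the empty instrument makes needles, clean it or find clear glass, and repeat the experiment. Cover what remains with sectors sized from your blanks, the same in every frame, and treat those pixels as missing. You cannot trust subtraction of one blank when runs stop at different angles.

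Now give each pixel a scattering angle, θ = arctan(r/L), from its distance r to the beam center and the sample-to-screen distance L. With laser wavelength λ, q = (4π/λ)sin(θ/2). Fix a q band that misses the beam stop and shows the lobes, and plot intensity against azimuth over time. Quote angles only when every peak is reproducible, opposite peaks are roughly 180° apart, and slightly different masks agree. An obscured lobe is unresolved, so do not count it as relaxed.

Your caption should name the artifacts, control, and masks, or admit that without blanks the needle's origin is undetermined. We have little evidence on how widespread this problem is, and your needle may be real. Keep it if no blank shows it, it survives cleaning and reloading, and it responds reproducibly to shear. Even then, you are timing micron-scale structure, so check fiber orientation by birefringence before anyone bolts down the dryer.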